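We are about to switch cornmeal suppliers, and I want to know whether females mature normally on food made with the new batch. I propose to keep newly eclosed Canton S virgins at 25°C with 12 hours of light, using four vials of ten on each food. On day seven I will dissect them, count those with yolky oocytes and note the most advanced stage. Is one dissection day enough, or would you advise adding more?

Well-fed females normally all have yolk after a week at 25°C, so day seven gives you a clear benchmark. The date becomes tricky when Canton S is held at 11°C under short days, where yolk becomes scarce at three weeks and then returns. Your flies stay warm throughout, so that temporary arrest doesn't arise.

Randomize females between the foods, code the vials, and score any oocyte at stage 8 or later as positive. Compare the proportions and stages across replicate vials. Keep your single dissection on day seven.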